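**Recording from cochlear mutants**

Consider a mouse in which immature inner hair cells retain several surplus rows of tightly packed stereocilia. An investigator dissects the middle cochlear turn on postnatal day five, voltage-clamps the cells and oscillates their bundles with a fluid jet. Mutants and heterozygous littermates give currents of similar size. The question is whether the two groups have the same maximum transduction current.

Similar amplitudes do not establish equal maxima. Packed rows may escape stimulation, and stronger oscillation can rupture the bundle before recruiting them. Instead, place an excitatory step between two identical bursts of harmless amplitude. Enlarge only the step, preserving bundle cohesion, until the later response stops rising. Calculate R = I2/I1 from the second and first bursts' mean peak-to-peak currents. A ratio above one suggests current that oscillation alone overlooked, and the largest reproducible response estimates the maximum. The technique is only lightly tested, so check it against sweeps lacking the step.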